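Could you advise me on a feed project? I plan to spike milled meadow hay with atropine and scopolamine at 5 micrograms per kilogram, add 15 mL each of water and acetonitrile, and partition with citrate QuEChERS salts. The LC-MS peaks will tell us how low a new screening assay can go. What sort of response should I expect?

A detection limit from that run alone could understate the sensitivity available to you. In spiked dried herbal tea, this half-water extraction gives smaller tropane alkaloid peaks than pure acetonitrile. Hay may behave similarly, so check it.

Begin with a water-free extraction and run your wetted version alongside, matching acetonitrile volume, salts and shaking. Compare raw spike areas. Then repeat the pair on naturally contaminated hay, because added standards reveal nothing about release from weed tissue. Keep the water only if those comparisons favor it, and set your limit afterward.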